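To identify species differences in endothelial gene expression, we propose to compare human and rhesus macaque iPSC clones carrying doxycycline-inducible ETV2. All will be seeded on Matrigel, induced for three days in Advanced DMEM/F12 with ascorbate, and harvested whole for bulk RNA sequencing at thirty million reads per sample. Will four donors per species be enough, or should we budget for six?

Review: Before counting donors, notice that whole cultures will stand in for one cell type, on the strength of a forced conversion. How completely cells convert can depend on their medium, and different lines may not be equally sensitive. Replication cannot remove a consistent difference in composition.

If macaque cells convert less completely in this medium, endothelial transcripts will look lower in macaques, and you will report a difference in purity as evolution.

In human ETV2 lines, medium based on Advanced DMEM/F12 can give about 30% endothelial cells where plain DMEM/F12 gives over 90%. Insulin, which the Advanced formulation contains, can lower purity by itself, but the underlying cause is unknown. Even human results vary by lab, and for macaque this is only grounds for a test.

Fund that test first. Seed both species at 100,000–300,000 cells/cm², induce nearly confluent layers with 1 µg/mL doxycycline in each medium, and measure day 3 CD31 and CD144 with antibodies validated for both. If plain medium gives high, matched purity, accept its cell loss and expand all lines identically afterward. Otherwise, sort before extracting RNA. Then set donor numbers from the variation among those purer preparations.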